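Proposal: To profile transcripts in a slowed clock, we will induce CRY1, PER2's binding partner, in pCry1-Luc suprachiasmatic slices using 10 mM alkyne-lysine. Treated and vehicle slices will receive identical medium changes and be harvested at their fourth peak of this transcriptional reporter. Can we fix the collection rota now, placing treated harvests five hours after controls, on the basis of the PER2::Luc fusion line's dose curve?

Review: Resetting by fresh medium is the obvious worry, but both groups get the same changes, so it is controlled for. My concern is that the timetable is borrowed from a system in which a working protein carries a large attachment. Such additions can obstruct contacts, so the modified version may be a poor guide to the native one. A light-driven ion pump, for instance, can give no current with a fluorescent protein on its tail, although the pump itself is sound.

Here the attachment is luciferase, and it sits on the partner of the very protein you are adding. Whether it disturbs their binding is unknown, but your slices have native PER2, and any difference in period accumulates each cycle. If they slow more than planned, you will harvest before the peak and mistake time-of-day differences for effects of CRY1.

You should expect them to slow more. On the limited evidence available, 10 mM lengthens period by a little over an hour in PER2::Luc slices and by up to roughly twice that in pCry1-Luc. Your five-hour delay could approach nine. Keep that whole window staffed, pilot your virus batch, and time each harvest from the live trace. Prepare about 25% more treated slices, since some will damp too far to show a usable rhythm. Include 5 and 1 mM in the pilot as gentler options: the latter looks inactive in the fusion line, but should add nearly an hour per cycle in yours.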